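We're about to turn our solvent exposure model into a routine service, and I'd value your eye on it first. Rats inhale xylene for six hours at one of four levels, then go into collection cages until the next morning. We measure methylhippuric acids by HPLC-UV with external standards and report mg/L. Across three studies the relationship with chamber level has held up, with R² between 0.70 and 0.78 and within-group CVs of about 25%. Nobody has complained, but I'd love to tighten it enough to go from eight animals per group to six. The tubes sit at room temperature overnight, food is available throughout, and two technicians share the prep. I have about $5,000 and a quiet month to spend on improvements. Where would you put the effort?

I'd put the effort into collection and assay consistency.

1. Fix the collection window and transfer time, and capture urine voided during exposure if possible, because excretion starts early.
2. Buy chilled collectors and keep food debris out, limiting evaporation and contamination.
3. Add an internal standard, and have both technicians prepare the same ten samples to check for bias.
4. Weigh each collection, assay a cage rinse too, and compare mg per kg body weight with mg/L. Try this on old data if you recorded volumes, or try creatinine correction on stored samples. Keep mg/L unless the CV clearly falls. Totals may help little or even worsen the fit, probably because long collections from uniformly housed rats already average out much of the dilution, while volume adds its own error.

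Spend the remainder on a confirmation run. Six animals match your current precision once the CV falls to about 21.5%, so aim for 20% before switching.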